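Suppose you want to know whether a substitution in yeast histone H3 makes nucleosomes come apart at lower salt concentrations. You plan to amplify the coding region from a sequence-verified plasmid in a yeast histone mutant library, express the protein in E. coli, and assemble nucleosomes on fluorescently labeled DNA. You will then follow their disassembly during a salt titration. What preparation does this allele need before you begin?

Clone it straight into your expression vector and make the protein in the ordinary way.

Some of you may hesitate because the plasmid comes from a histone library. You would be right to pause if we were interpreting yeast growth. Certain H3/H4 mutants behave one way as integrated library strains and another way on plasmids in a new host, and we don't know which better represents the substitution. For a growth claim, you would put the allele into the chromosome of a verified haploid, compare it with a matched wild type, and follow the phenotype through a cross.

But look at what reaches your cuvette. The library supplies only a coding region, and bacteria make the protein. The yeast host stays behind, and no yeast growth enters your conclusion. Integration would give you exactly the same polypeptide.

So spend your effort on the biochemistry. Sequence the finished expression construct, purify mutant and wild-type H3 side by side, and assemble both with the same partner histones and DNA. Check assembly on a native gel, and then run your titration.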